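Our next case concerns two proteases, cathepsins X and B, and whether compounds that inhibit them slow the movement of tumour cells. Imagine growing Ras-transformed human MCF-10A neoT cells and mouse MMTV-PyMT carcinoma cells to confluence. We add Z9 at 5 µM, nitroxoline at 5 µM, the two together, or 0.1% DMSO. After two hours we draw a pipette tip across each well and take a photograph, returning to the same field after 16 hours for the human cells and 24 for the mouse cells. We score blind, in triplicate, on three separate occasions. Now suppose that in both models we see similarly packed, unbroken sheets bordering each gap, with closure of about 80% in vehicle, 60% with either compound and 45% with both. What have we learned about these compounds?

Let's walk through what touches these cells. The DMSO is only 0.1% and has its own control. The tip injures the edge and scrapes away matrix, but does so in every group, and returning to the same field accounts for starting width. That leaves the compounds.

Could Z9, alone or with nitroxoline, simply be poisoning the cells? We would need enough damage to remove a quarter of the closure with one compound and nearly half with both. Killing on that scale should leave rounded cells, holes and thinning or retreating edges. We instead see similarly packed, unbroken sheets in both models, so cell loss is an unlikely explanation.

Could we be seeing slower division? Transformed cells can keep dividing at confluence, so this may contribute, particularly over 24 hours. But closure over these intervals mostly comes from crawling and spreading, and we get the same effect in just 16 hours, with no sign of sparser sheets. Division is unlikely to account for most of it.

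We should also remember that nitroxoline chelates metals and has targets besides cathepsin B, including methionine aminopeptidase 2. These can matter at low micromolar concentrations. That limits what we can say about the enzyme responsible, but it leaves the compound's effect on closure standing.

So we have learned that Z9 and nitroxoline at 5 µM each slow gap closure by about 25% in both models, most likely by slowing collective migration, and that together they slow it by about 44%. Each leaves three quarters of normal closure, and 80% × 0.75 × 0.75 gives 45%, exactly what we expect from independent effects. The combination therefore beats either compound at these doses, without evidence of synergy. This fits roles for cathepsins X and B, although assigning the effects to those enzymes would take knockdown or comparable target evidence.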